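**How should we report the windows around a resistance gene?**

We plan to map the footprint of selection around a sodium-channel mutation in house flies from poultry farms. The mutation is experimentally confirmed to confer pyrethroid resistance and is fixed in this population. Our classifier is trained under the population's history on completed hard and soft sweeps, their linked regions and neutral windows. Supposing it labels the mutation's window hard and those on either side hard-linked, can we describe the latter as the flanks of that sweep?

Most people would read those windows as flanks straight away, and here that is right.

Linked calls deserve suspicion when the selected allele may still be spreading. In mosquito simulations, a classifier trained solely on completed sweeps usually labels a centered partial hard sweep as linked, hiding the real target. Labs differ in what they find on this, so anyone studying unfixed alleles should try their classifier on simulated partial sweeps. Frequent errors would call for retraining with partial hard, partial soft and a linked class for each.

Your mutation, though, is fixed. Its sweep is complete, and the sequence beside a completed sweep is exactly what your linked classes were trained to recognize. You also know the target from experiments, so its location does not rest on the classifier. Extra classes are unnecessary for this question.

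Plot the calls along the chromosome, mark the confirmed mutation, and report the adjoining hard-linked windows as the flanks of its sweep.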